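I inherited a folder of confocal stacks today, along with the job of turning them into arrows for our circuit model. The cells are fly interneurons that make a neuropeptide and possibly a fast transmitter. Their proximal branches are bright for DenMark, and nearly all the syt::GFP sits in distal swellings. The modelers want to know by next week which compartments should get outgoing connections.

I should leave proximal output unresolved and request nsyb::GFP preparations stained for the peptide. In cells like these, syt::GFP can largely report where dense-core vesicles are stored. A fast transmitter would occupy clear vesicles, possibly on quite different branches, so the distal brightness gives me no assurance about the proximal darkness.

I will compare the labels in membrane-marked single cells to exclude a neighbor's axon. If proximal branches carry nsyb::GFP puncta but no peptide, they get provisional arrows in both directions. If neither vesicle reporter appears, I can draw input alone. A faint wash along the main neurite will not count, since that is probably cargo in transit.

Making an outgoing arrow firm will take serial immunogold sections showing clear-vesicle clusters or a dense bar facing a postsynaptic thickening. Even then, a handful of synapses would not give the modelers a connection weight.

The vesicle preference is an inference from one class of neuron, so I will test it before drawing any dendrite as mixed.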